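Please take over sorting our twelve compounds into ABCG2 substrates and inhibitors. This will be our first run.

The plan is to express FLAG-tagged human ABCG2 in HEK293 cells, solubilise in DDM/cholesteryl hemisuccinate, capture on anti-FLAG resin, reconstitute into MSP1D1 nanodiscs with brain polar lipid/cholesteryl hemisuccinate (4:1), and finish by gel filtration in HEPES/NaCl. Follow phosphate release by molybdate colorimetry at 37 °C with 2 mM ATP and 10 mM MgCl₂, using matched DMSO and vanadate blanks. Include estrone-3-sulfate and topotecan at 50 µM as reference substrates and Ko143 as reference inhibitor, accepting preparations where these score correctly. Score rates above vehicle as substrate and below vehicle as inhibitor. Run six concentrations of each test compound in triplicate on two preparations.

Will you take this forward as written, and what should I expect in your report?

Our scoring rule needs a transporter that idles in vehicle and speeds up when given a substrate, so we should ask what state ABCG2 is in before any compound arrives.

It is pulled from its membrane into detergent and cholesteryl hemisuccinate, then confined in a small disc whose lipid mixture is one fifth that same additive. ABCG2 recognises anionic steroid conjugates, and we have surrounded it with a similar molecule that may occupy or stimulate it. The disc also constrains it differently from a continuous bilayer. It may well be cycling near its maximum rate in vehicle alone. A true substrate would then add nothing, or even slow turnover and be labelled an inhibitor.

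Would the controls protect us? Matched DMSO and vanadate blanks reasonably cover solvent effects and background phosphate, while magnesium is sufficient and the buffer adds no phosphate. Ko143 should confirm that the activity belongs to ABCG2. Estrone-3-sulfate and topotecan should expose a lack of stimulation, so the acceptance rule is useful. However, if the cause is built into the reconstitution, we would simply reject one preparation after another.

In liposomes containing ordinary cholesterol, the protein has a better chance of resting at a low rate with room to accelerate. Some molecules will face away from the ATP, but that fraction cancels when we compare rates within a preparation. Even there, a slowly transported substrate can depress turnover.

I would take this forward with two changes, being fairly confident that the discs risk masking stimulation, though less sure how much the hemisuccinate contributes. First, we should reconstitute into brain lipid/cholesterol proteoliposomes, keeping your reference criteria. Second, we should treat the classifications as provisional, because ATP hydrolysis does not directly measure transport. My report would give basal rates, reference responses and concentration curves for all twelve compounds on both preparations. It would describe stimulators as probable substrates, suppressors as inhibitors or slow substrates, and compounds with flat curves as unresolved.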